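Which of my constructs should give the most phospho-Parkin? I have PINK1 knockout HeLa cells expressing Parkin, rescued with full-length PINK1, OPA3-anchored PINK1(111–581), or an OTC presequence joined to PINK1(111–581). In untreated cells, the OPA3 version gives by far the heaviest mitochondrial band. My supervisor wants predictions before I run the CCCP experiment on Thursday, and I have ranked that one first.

Best answer: Rank the OPA3 fusion last, and predict little or no phospho-Parkin or phospho-ubiquitin with or without CCCP. Expect the full-length and OTC versions to switch on after depolarization.

Band intensity misleads because PINK1 seems to need the TOM import complex to become active. A suitable presequence takes it there, whereas a direct anchor lets it pile up without taking that route. The other requirement is an intact N-terminal helix, predicted to pack against the C-terminal extension, so verify that your OTC clone really retains everything from Ile111.

On Thursday, compare vehicle with three hours of 10 µM CCCP, adding D384A and HSP60–PINK1(111–581) controls if you can. Check OPA1 cleavage. Quantify total PINK1, phospho-Ser228 and the phospho-Ser65 substrates individually, relative to a mitochondrial loading control and then to CCCP-treated wild type.

The evidence on anchors is narrow, and labs disagree, with some seeing Parkin recruitment. Recruitment does not reliably predict your blot, so keep the OPA3 lanes as a test. If they are positive, titrate expression and compare recruitment with phosphorylation.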